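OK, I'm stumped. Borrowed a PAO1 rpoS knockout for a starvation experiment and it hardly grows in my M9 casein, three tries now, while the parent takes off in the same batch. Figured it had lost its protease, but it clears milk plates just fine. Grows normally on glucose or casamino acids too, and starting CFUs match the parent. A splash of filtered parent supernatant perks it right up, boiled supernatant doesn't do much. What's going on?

My best bet is that the knockout lacks the secreted aminopeptidase PaAP, which depends on RpoS. Milk halos mainly show LasB cutting casein into peptides, but growth also needs PaAP to release amino acids from them. Parent supernatant supplies the enzyme, and boiling destroys it. Less likely, the strain makes too little protease to get started in liquid, or carries a second mutation, particularly in lasR, which can still leave some milk clearing.

Run casein cultures with no addition, with purified leucine aminopeptidase, with an endoprotease (try proteinase K at around 10 µg/mL), and with 0.02% casamino acids as a starter. Include the parent and additive-only controls without casein. Better rescue by the aminopeptidase points to PaAP. If the starter gives sustained growth beyond its control, the problem is getting going. If growth stalls again, compare azocasein activity per OD in supernatants from casamino acid cultures. It should be roughly normal if only PaAP is missing.

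Before attributing this to rpoS, complement it or test an independent mutant, and sequence lasR. For a quick check, rpoS nulls barely grow in 24 hours at 37°C on ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate, while the parent grows well. Check that your parent is the lender's own PAO1, since lab lines differ.

For the starvation experiment, grow both strains on glucose or casamino acids if casein isn't essential. Otherwise, give both whichever supplement restores growth, so poor growth doesn't masquerade as poor survival.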